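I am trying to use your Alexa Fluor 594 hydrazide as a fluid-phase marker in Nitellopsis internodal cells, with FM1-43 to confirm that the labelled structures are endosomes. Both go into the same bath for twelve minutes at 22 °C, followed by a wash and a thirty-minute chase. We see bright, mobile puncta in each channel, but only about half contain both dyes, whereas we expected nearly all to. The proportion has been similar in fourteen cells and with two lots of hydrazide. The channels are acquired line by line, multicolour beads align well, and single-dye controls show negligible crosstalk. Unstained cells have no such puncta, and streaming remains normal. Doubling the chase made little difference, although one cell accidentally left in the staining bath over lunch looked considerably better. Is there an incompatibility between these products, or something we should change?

The products should be compatible. My best bet is that they reach the plasma membrane at different times, which fits your lunchtime cell, so try longer loading with both on ice. These are the causes I would consider, likeliest first.

1. The thick wall delays the dyes differently. The hydrazide is anionic, whereas FM1-43 is cationic and lingers in the wall and membrane after washing. Twelve minutes in one bath can therefore label partly different generations of endosomes, which a longer chase need not correct. Cold pauses endocytosis while both diffuse through. Chill the cells for ten minutes, load both dyes together on ice for 45 minutes, wash in ice-cold medium for ten, then chase for thirty at 22 °C. Check that there are no cytoplasmic puncta before warming and that streaming recovers. Your bulky hydrazide may need longer, so extend cold loading until overlap plateaus.

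2. Small endosomes hold too little hydrazide to detect. They have plenty of membrane but little volume, and longer loading would help here too. Try two to three times the hydrazide concentration, if wall background allows, and measure red intensity at each FM punctum against local background instead of thresholding both channels.

3. Membrane and contents separate during the chase. FM1-43 can recycle while fluid moves on to later compartments. Sorting could be complete by thirty minutes, so try a five-minute chase.

To distinguish these, compare your present protocol with 45 minutes of joint loading, both on ice and at 22 °C. Use three or four cells each, imaged five and thirty minutes into the warm chase. Score green-only, red-only and double-labelled puncta separately, starting with your existing images.

If cold loading largely removes the mismatch, it was probably a staining or detection effect, however consistent between cells. Mostly green-only puncta that gain red at higher concentration suggest a detection limit. Overlap that starts high and then falls, even after cold loading, suggests sorting.

If you only need to identify endosomes, fall back on a 90-minute joint incubation at 22 °C, checking that streaming stays normal and accepting that later compartments will also label. Report the fraction of hydrazide puncta that contain FM1-43, since your confirmation does not require every FM punctum to contain hydrazide.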